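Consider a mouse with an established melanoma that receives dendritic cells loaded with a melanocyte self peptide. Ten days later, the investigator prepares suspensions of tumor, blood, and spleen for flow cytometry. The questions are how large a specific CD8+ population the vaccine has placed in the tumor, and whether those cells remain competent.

Count by both tetramer binding and peptide-induced IFN-γ in parallel aliquots, and treat neither as the total. Tumor cells of this T cell population can lose detectable binding before they lose all cytokine production, so responders divided by binders overstates competence. Subtract background and compare tissues: fewer binders than responders in tumor, with agreement in blood, suggests undercounting. The generality of this pattern is uncertain, making that comparison essential. Measure competence separately, against spleen, using IFN-γ intensity, TNF-α coproduction, CD107a exposure, and tenfold peptide dilutions normalized to each sample's plateau.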